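Many feeble attractions, spread across enough surface, can hold a molecule where nobody intended it to be. I have read about two likely examples.

An enzyme that rearranges sugar chains can seem poor at working on solid cellulose, probably because it clings to the fibres and reaches few chains. Adding albumin at a few percent raises its activity there, while barely changing it on dissolved substrates.

In force experiments, beads meant to carry chemically anchored protein sometimes bind a filament once and never again. The protein was probably just adsorbed, and gets pulled off. Beads prepared without the anchor, but still given protein, reveal this. Both cases invite us to mistake a surface's behaviour for biology.

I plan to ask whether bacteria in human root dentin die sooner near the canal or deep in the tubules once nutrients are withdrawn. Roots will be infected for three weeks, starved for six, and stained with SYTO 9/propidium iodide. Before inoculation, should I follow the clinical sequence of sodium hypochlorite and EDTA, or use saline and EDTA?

I too will expose a dilute reagent to an enormous surface, where some may stay regardless of the biology. Dentin takes the place of fibres and beads, and dye that of protein. As with the beads, I measure the solid, so retention would read high. I cannot borrow the albumin remedy, because the trouble here follows structural damage and I know of no tested blocker.

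Hypochlorite, especially combined with EDTA, can leave dentin staining red without bacteria, probably because the eroded matrix holds dye. The evidence is mostly qualitative, but the colour fades with depth, which would falsely tell me that starvation kills near the canal first.

I will choose saline, followed by the shortest effective exposure to sonically activated 17% EDTA and an ultrapure water rinse. Uninfected roots will undergo the same nine weeks and be imaged at identical depths and settings, to check that my scoring finds almost no death in them.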